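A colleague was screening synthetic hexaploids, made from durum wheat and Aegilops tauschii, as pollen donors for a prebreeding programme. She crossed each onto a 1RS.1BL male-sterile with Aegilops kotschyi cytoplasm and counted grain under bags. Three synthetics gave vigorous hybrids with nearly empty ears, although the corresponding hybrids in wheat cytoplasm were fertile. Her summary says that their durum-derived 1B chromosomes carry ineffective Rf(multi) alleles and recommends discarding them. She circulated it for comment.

The counts are useful, but the three synthetics should stay until their chromosomes have been tested in a backcross. Near-empty F1 ears can occur with a perfectly serviceable Rf(multi), and the same single copy may give ordinary restoration a generation later. Her controls show that the hybrids can set grain in wheat cytoplasm. They cannot tell her which part of the nuclear genome is responsible for the failure in kotschyi.

She should pollinate the three hybrids with the tester's 1RS.1BL maintainer. Keeping the hybrids as mothers passes on the sterilising cytoplasm, and since the maintainer has no 1BS, any intact copy in the offspring must trace to the synthetic. Banding or markers will then pick out the 1B + 1RS.1BL plants, which should make up around half.

Those plants belong in one planting with the sterile tester, wheat-cytoplasm controls and an established restorer in single dose. She should bag the ears ahead of flowering and record grains per spikelet plant by plant. The fair benchmark is the single-dose restorer, at roughly two grains, since one copy seldom delivers full fertility. Reaching that level would show that the durum-derived allele works and remove her stated reason for discarding the line.

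Should the ears stay empty, she needs additional backcrosses and a second tester before calling the allele ineffective. Either way, any particular hybrid she hopes to use needs its own fertility check, as a good allele may not restore in every combination.

Growing an F2 from the few selfed grains would be no shortcut. Restorer-bearing pollen tends to win the competition for eggs in this cytoplasm, which distorts the ratio and can leave hardly any sterile segregants.

I would expect recovery, with some caution. Genetic background is only a suspected cause, and the supporting observations are too few to guarantee the same behaviour in synthetics. Her own backcross families will show whether it holds.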